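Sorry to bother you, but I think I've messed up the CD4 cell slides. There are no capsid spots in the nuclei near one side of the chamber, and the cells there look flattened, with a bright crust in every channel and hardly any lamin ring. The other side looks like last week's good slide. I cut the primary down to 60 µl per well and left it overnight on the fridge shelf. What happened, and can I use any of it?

It sounds like that side dried out overnight, which is easily done. With only 60 µl, evaporation or a tilted shelf can expose cells, flattening them and leaving a crust of antibody and salt.

Exclude that side and a margin around it, since the missing spots aren't real negatives and restaining won't rescue them. The rest is probably usable wherever cell shape, lamin rings and background match last week's. Choose fields without looking at the capsid channel, and repeat any intensity measurements, because evaporation concentrates the antibody.

Next time, use your previous volume (about 150 to 200 µl for an eight-well chamber), and keep the slide level, lid on, in a sealed box with wet tissue.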